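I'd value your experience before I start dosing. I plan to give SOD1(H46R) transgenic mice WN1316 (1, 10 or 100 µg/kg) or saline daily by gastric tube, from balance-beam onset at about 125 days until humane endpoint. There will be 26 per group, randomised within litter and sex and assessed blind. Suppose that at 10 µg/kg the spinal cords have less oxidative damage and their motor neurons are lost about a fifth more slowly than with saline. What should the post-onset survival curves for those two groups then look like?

I'm starting from what sets the endpoint in these mice, which is progressive paralysis as motor units fail. Slower motor neuron loss should delay it, provided the surviving cells still work. Cell bodies can be preserved while their axons withdraw from muscle, so I wouldn't assume an exact conversion into days. To erase the benefit, though, nearly all the spared neurons would have to be useless. With oxidative damage also reduced, I have no particular reason to expect that, although denervation already under way at onset could trim the gain.

Next I ask whether the groups differ in anything besides the drug. Daily gavage stresses weakening mice and can cause aspiration, but the saline group gets the same handling. That might fail to cancel if treated mice accumulated many more accidents by living longer, but an extra week or so of dosing should add little. Beam onset is also an imprecise starting point. However, it is scored before treatment begins, and randomisation within litter and sex should balance the starting disease stage, so it mainly broadens both curves.

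For the size of the effect, I'll assume the endpoint comes at about the same degree of motor neuron loss in each group. Losing neurons at 0.8 times the rate then takes 1.25 times as long. If saline mice last roughly 35 days after onset, an illustrative figure, treated mice would last up to about 44 days.

I would expect both curves to start flat, with the saline curve falling first and the 10 µg/kg curve shifted to the right. Median post-onset survival should be roughly 20 to 25% longer, about a week, or somewhat less if protection of function is incomplete. Individual survival times will overlap, and both curves will still fall to zero. Measured from birth, the same gain would be only about 5%.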